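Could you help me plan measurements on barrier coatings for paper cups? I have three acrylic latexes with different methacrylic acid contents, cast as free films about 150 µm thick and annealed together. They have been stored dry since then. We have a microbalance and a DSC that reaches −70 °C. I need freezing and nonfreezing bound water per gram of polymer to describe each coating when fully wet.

Set aside a week for immersing the films before any calorimetry. Sealing dry film with water and cycling it looks quicker, but the water probably cannot penetrate in time. Expect that shortcut to miss between a sixth and a half of the bound water, and possibly the whole freezing bound peak.

1. Weigh dry pieces of each coating and submerge them in excess deionized water at room temperature for seven days.
2. Blot and weigh companion pieces daily. If their masses do not level off, use the same soak time throughout and report it, without calling the films saturated.
3. Seal each soaked piece in a tared hermetic pan and weigh it. Total water is the loaded sample mass minus its dry mass.
4. Heat, cool and heat between −60 and 60 °C at 5 °C/min. Quantify the cooling scan that follows, since free and freezing bound water melt together on heating.
5. Integrate the sharp free-water exotherm near −20 °C and the bound-water signal at roughly −40 to −50 °C. Your acid comonomer may split the latter, so count both parts.
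6. Divide each heat by the crystallization enthalpy to obtain a mass. State your value, because 334 J/g overstates total bound water compared with the roughly 290 J/g that applies at −20 °C.
7. Subtract free water from total water to get total bound water. Subtract freezing bound water from that to get nonfreezing water. Divide each by dry polymer mass.
8. Confirm that bound water roughly follows the companions' uptake. If a coating lacks the cold peak, immerse it longer before recording zero.

The evidence for seven days comes from a small family of acrylics, so the daily weighings matter for yours. If you later want a faster routine, validate it against pieces that had the full week.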